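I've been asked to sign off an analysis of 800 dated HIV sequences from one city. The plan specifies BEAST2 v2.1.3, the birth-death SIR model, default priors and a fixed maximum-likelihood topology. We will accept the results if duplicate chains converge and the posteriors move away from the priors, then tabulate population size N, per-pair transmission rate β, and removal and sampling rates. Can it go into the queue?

Both acceptance tests concern how the fit behaves, and neither compares it with a known answer. That matters when two parameters can stand in for each other. Learning about their combination can shift both posteriors, reproducibly, without locating either correctly.

Here the combination is βN, which governs early growth. That tells me where to look, but the direction is something I simply have to know: this configuration can give an N some five times too high and a β some ten times too low while passing both our tests. Fixing the topology doesn't cure it, and its cause hasn't been identified. Our table could badly overstate how many people are at risk.

I'll queue the run for its removal and sampling rates, where BEAST2 is the stronger method. For N and β, I'll add approximate Bayesian computation with a tree-shape kernel, which can get much nearer the truth. I'll time-scale our tree, ladderize it and the simulated trees, divide branch lengths by their means, and average normalized similarity over about ten simulations per proposal. Kernel cost rises with the square of tip count, so 10,000 steps at 800 tips needs a generous booking.

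Since the bias shows up in some labs' hands and not others', I won't just divide N by five. Sign-off will require running both pipelines on simulated alignments like ours and measuring how far each misses.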